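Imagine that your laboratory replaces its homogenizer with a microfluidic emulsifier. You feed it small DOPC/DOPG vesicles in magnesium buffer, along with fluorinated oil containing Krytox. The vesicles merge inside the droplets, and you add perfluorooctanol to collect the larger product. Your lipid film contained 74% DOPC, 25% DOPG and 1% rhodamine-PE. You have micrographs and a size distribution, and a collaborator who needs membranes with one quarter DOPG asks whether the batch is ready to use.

You cannot tell yet, because size says nothing about which lipids came through. The chip changes how droplets form, but the lipids still undergo fusion and release, and those steps are selective. As a first guess, expect DOPC and rhodamine-PE to be recovered a third as well as DOPG. Your quarter could have become a half. Loss into the oil is the suspected reason. Do not try to predict it from charge, since the poorly retained dye is anionic too.

Begin by getting fusion right. The homogenizer recipe offers a starting point: 5.4 mM lipid and 20 mM Mg²⁺, with two volumes of FC-40 carrying 20 mM Krytox and 1.4% neutral fluorosurfactant by weight. Larger droplets offer less total surface and need less lipid. Add a soluble fluorescent marker just before emulsifying. Particles under 200 nm that lack it are probably unfused.

Now comes the essential measurement. Analyze both the feed and a pilot product by LC-MS with internal standards. For every lipid, take product signal over feed signal, and scale the ratios so that DOPG equals one. Those are your relative retentions.

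Next, divide each desired percentage by its retention and rescale to a total of one hundred. With retentions of one third for DOPC and dye, 74, 25 and 1 become 222, 25 and 3. You would therefore weigh out 88.8% DOPC, 10% DOPG and 1.2% dye. Prepare 7% and 14% DOPG as well, and watch the yield, which can fall as DOPG drops.

Finally, analyze what you made. Zeta potential, read against extruded standards in matching buffer, grows more negative with DOPG, although residual surfactant or magnesium can mislead you.

Remember that one third comes from one homogenized formulation, and that the correction has not been validated. Your chip needs its own numbers. If your collaborator can compromise on size, extrude instead.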